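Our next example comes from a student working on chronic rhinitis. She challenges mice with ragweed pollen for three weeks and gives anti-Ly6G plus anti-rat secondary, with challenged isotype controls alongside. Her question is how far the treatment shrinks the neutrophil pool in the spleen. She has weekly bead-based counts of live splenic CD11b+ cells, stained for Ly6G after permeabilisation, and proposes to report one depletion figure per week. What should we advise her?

We should tell her to go ahead. You may remember that a total can mislead when these antibodies are used for weeks and the question concerns nasal tissue. The nose holds both Siglec-F+ and Siglec-F− neutrophils, and the first group may fall more steadily than the second. That observation has limited support and labs report differing results, so anyone studying the mucosa should check by counting both.

But look at the organ she is asking about. Siglec-F+ neutrophils are scarce in the spleen. Her total essentially describes Siglec-F− cells already, and dividing it would give her little more than a nearly empty gate.

So, for each week, she divides the mean treated count by the mean control count, subtracts that from one and multiplies by a hundred. She shows a confidence interval and the counts from individual mice. Because she stained Ly6G inside the cells, survivors coated with injected antibody will still be detected. She then labels the result as splenic depletion, which is exactly what she set out to measure.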